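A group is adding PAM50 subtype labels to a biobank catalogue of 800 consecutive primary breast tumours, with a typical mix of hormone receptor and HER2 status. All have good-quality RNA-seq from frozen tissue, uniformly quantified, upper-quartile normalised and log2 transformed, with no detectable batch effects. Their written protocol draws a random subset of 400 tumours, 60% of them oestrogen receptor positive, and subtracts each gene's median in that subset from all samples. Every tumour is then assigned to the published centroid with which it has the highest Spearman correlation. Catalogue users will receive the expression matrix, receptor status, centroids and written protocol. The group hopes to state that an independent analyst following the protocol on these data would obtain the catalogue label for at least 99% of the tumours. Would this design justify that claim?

Agreement of 99% allows eight mismatches among 800 tumours, so even a small difference between analysts could matter. Sequencing noise and normalisation cannot supply one, because everyone starts from the same processed matrix. The centroids are provided, and Spearman correlation gives the same answer for the same inputs. I could debate whether 60% oestrogen receptor positive is the ideal balance for centring, but that affects the biological accuracy of the labels, and every analyst would use the same proportion.

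They would not, however, use the same tumours. The protocol says to draw 400 at random, and users receive neither the original selection nor its medians. How far would a second draw move things? For a roughly normal gene, the median of 400 values has a standard error of about 0.06 standard deviations. Sampling half of a finite collection reduces that, while comparing two independent draws raises it again by about the same factor. Fixing the receptor balance helps for oestrogen-related genes, but I still expect many of the 50 offsets to differ by several hundredths of a standard deviation.

Shifts of that size swap neighbouring gene ranks within a tumour and could move its correlations by something like 0.01. A clearly basal-like tumour will keep its label. Luminal A and luminal B, though, lie along a continuum of proliferation, and a consecutive series will contain many luminal tumours, some almost tied between the two centroids. Since every tumour must take its highest correlation, however narrow the lead, some of those will switch.

My rough expectation is disagreement of the order of one to a few per cent, varying between draws. I cannot be sure it would exceed eight tumours, but the design gives no assurance that it would not.

I would therefore withhold the claim as the protocol stands. The group should release the 50 medians actually used, at full precision, and instruct users to subtract those values. With the random step removed, I would expect essentially every label to be reproduced.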